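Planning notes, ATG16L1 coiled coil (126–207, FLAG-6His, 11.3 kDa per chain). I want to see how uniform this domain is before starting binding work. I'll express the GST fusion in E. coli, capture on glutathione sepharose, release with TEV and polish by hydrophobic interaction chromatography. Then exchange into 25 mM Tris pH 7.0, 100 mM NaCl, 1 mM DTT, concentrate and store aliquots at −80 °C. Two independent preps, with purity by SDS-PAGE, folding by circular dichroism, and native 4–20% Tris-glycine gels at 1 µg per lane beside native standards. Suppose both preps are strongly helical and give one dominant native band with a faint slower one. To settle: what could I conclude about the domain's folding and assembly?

Your CD signal reports average backbone conformation. An unfolded domain would show a minimum near 200 nm instead of strong bands at 208 and 222 nm, and traces of GST or TEV could not supply that helicity in a clean prep.

Freezing and thawing could create aggregates or shift the oligomer balance. To mislead you about the main species, though, it would have to convert most of both preps into one discrete, still helical form. That is unlikely after one thaw of a small coiled coil, which should reassociate readily. It could contribute to the faint band without changing your conclusion.

Native mobility depends on charge and shape as well as mass. Your rod-shaped, FLAG-tagged domain won't track globular standards, and a monomer, dimer or tetramer could each give one band.

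You could conclude that the domain is reproducibly helical, as expected for a folded coiled coil, and runs as one predominant species with a minor slower form, possibly a higher oligomer. That is reasonable uniformity for starting binding work. If you also need the number of chains, use SEC-MALS or analytical ultracentrifugation.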